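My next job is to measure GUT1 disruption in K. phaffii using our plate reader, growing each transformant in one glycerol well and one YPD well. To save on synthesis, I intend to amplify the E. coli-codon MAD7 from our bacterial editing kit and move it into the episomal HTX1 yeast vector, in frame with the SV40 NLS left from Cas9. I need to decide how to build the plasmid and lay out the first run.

The tag is the part I shouldn't inherit. For GUT1 in this yeast and vector, MAD7 edits far better with the nuclear localization signal of the host's Set7 protein than with SV40. That holds for the E. coli-codon gene as well as for human-codon versions. Reading growth in wells won't change how many clones were edited, and trying only new guides would miss the fix.

I'll therefore make a C-terminal Set7 fusion, with the SV40 fusion as my control. Both get Inscripta's E. coli scaffold and the same proven GUT1 guide with a TTTN PAM. After transforming 100 ng of each in parallel, I'll inoculate about 40 random colonies per construct, plus parental controls. I'll call a mutant when growth is poor in 1% glycerol minimal medium and normal in YPD.

If both constructs score low, I'll examine the coding sequence, scaffold and guide expression. Should I move to human codons, I'll copy a validated sequence exactly or compare several, since those give about 20% to 90% editing even with Set7. If Set7 clearly wins and supplies enough mutants, I'll keep that plasmid.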